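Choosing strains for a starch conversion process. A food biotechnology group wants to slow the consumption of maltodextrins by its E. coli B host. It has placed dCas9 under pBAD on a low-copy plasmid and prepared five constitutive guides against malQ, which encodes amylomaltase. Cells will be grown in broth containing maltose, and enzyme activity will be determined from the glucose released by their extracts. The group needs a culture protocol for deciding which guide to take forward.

Make uninduced pBAD the standard condition. Maltose genes respond to catabolite repression, so adding 0.2% arabinose risks mimicking knockdown, and normalizing to an equally suppressed control cannot bring back the missing signal. Promoter leak alone can give repression of around two orders of magnitude. That figure applies to gusA and must be checked for malQ. Grow guide and no-guide strains with maltose as the only added sugar, and compare activity per milligram of protein. If the control is high and the best guides are low, choose among them. Reserve arabinose for uniformly weak repression, starting very low and accepting only doses that preserve the control's activity.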